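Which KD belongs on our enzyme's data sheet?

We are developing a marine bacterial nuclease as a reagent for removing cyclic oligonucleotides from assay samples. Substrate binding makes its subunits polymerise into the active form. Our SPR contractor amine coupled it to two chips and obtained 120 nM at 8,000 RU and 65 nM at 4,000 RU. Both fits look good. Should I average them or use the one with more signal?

Do neither, since both may be much too high. Subunits coupled close together can polymerise and digest bound substrate, which the software interprets as faster unbinding. Your lower KD on the lighter chip fits that explanation, although two points cannot prove it.

Ask the contractor to keep halving the loading until KD stops changing, running a non-cleavable version of the substrate alongside. List the plateau value if that analogue stays steady and agrees with it. Should the analogue also track loading, look into mass transport or avidity before publishing a number.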